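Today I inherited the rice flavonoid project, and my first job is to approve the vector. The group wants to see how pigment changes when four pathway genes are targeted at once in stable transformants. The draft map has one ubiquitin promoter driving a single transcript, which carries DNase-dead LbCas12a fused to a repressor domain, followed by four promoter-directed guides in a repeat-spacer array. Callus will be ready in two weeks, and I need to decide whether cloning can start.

I would hesitate over this layout if we needed biallelic mutations at every target in T0 rice. For that purpose, relying on Cas12a to process its array can cost many complete knockouts, and I would give the guides a separate Pol II promoter and wrap each in hammerhead and HDV ribozymes.

But our enzyme is DNase-dead and carries a repressor. We are lowering transcription, so there are no alleles to mutate, and the knockout ranking need not carry over. Single-transcript designs are effective for repression, and disabling DNA cleavage leaves the enzyme's RNA processing intact. I will keep the map and start cloning.

I will make sure the array ends with an extra direct repeat, sequence the plasmid, and transform it alongside a control with nontargeting guides. Then I will measure all four transcripts by RT-qPCR in independent lines, using matched tissue and stable reference genes. Labs have had mixed results with guide layouts, so those measurements will be my check on this one. Lines with all four transcripts reduced will go on to pigment analysis.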